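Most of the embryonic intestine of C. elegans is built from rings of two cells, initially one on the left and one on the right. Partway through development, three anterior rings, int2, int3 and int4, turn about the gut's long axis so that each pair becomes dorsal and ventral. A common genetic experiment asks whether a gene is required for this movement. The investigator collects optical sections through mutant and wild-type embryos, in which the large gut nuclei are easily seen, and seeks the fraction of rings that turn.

A quick tally of nuclei could declare an essential gene almost dispensable. A nucleus can move within its cell, so one may lie dorsally and its partner ventrally in a ring that has never turned. Netrin pathway mutants illustrate the danger. Their nuclei suggest a minor defect, although almost none of the embryos rotate all three rings. The size of this error per ring, and in other genotypes, is unknown and must be checked against cell outlines. Membranes should therefore be used from the first round of scoring, since overlooked mutants never reach follow-up.

Begin with embryos expressing an intestinal membrane marker and a general membrane marker in a second colour. Rotation starts near 340 minutes and proceeds slowly, so take confocal stacks at about 395–440 minutes, before the embryo moves. Confirm this timing in wild type.

Next, reconstruct a transverse section of each ring, counting between the four-cell int1 and int5, which contacts the germ cells. Set aside second rings with three or four cells as intercalation failures. Locate the ventral midline by the ventral neurons and the dorsal midline by the hypodermis between the dorsal muscle quadrants.

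The verdict rests on the two boundaries between the partner cells. In an unrotated ring, they remain close to the midlines. In a rotated ring, both have moved the same way around the gut, leaving the cells roughly centred above and below. One displaced boundary is insufficient, because mutant cells may shift slightly or interdigitate dorsally.

Direction is a separate observation. The normal turn is clockwise from the anterior and carries the right cell dorsally, but when int2 turns in a netrin mutant, it usually goes backwards. Distinguish the two by following cells from before rotation at intervals of about eight minutes.

Finally, compare each ring with stage-matched wild type, where some turns will be incomplete. Verify that unc-6 or unc-40 scores as almost always failing in int3 and int4. These criteria do not extend to the later-turning posterior rings.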